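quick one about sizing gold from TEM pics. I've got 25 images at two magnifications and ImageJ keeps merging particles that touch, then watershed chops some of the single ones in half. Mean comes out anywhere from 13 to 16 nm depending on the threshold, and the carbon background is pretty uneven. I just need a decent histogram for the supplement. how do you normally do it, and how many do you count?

I'd skip watershed, flatten the background and measure only isolated particles. Aim for at least 300, drawn from across the grid, which is plenty for a supplementary histogram. Use just the higher magnification if it gives you enough, ideally with 30 or more pixels across a particle, because at low magnification one pixel around the edge can shift the diameter by a nanometre or more.

In Fiji, set the scale on the original files, apply a Gaussian blur of about 1 pixel, then run Subtract Background with "Light background" ticked and a radius around three times the particle diameter in pixels. Use one automatic threshold method throughout, such as Otsu. In Analyze Particles, exclude edges, include holes, and start with a minimum area of 20 nm² and circularity of 0.8 to 1. That should reject carbon speckle and most touching pairs, but check the outlines to make sure you aren't losing real faceted or elongated particles. Convert each area to a diameter with d = 2√(area/π), and record the steps as a macro so every image gets the same treatment.

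To settle 13 versus 16 nm, measure about 30 of the same particles by hand, placing the edge halfway between the particle and background intensities on a line profile. Agreement within about 0.5 nm is good enough. Check that the two magnifications agree similarly before pooling them, and don't count the same field twice. If too few particles are isolated, or the threshold still wanders, just fit ovals by hand to 200 or so, taking every clearly outlined particle in each field. That takes about an hour and is perfectly acceptable.

Plot with 0.5 or 1 nm bins and report the mean, standard deviation and number counted, next to a representative image. Give the threshold method in the caption and say that touching particles were excluded.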